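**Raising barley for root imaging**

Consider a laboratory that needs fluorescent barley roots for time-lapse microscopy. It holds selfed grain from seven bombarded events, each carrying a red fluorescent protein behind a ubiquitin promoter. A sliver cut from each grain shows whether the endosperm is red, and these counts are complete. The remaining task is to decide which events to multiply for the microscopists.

Red endosperm does not guarantee a red root, because tissues that share an insert need not both express it, however constitutive the promoter. In bombarded wheat, endosperm counts overstate expressing seedlings by about a tenth, and occasional events give no expressing seedlings at all. Even a tidy 3:1 endosperm ratio can conceal the loss. The wheat evidence is limited, so the rate in barley must be measured event by event.

Halve a sample of grains, including dark ones, and germinate the embryo halves in numbered wells. Classify each grain as red in both endosperm and root (a), endosperm alone (b), root alone (c), or neither (d). The fraction a/(a+b) estimates how often red endosperm delivers a usable plant. Divide the number of plants required by this fraction to find how many red grains to sow, then allow for germination losses.

Multiply several events with high fractions, and examine their roots again in the following generation. Choose individual plants for imaging by looking at the root itself.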